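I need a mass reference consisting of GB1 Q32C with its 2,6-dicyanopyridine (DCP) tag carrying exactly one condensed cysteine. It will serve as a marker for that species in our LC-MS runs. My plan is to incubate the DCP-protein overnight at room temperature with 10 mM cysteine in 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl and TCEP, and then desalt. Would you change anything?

Keep the reaction as you have written it. On this protein, a night with 10 mM cysteine and 300 mM NaCl converts one of the two nitriles, giving just the species you want.

These conditions cause trouble when the goal is a complete lanthanoid-binding tag, which requires both nitriles to react. For that purpose you would use 0.5 M cysteine with 300 mM NaCl for 30 minutes and look for a gain of 208 Da. Since your reference is meant to carry a single cysteine, the concentrated recipe would take you straight past your product.

Do leave the NaCl in during the incubation, even though the sample is destined for a mass spectrometer. Without it, 10 mM cysteine converts neither nitrile on GB1 overnight, and you would recover starting material.

Save a little untreated DCP-protein so that you can measure the mass difference directly. Then run your overnight incubation, desalt to remove the free cysteine, and aliquot the reference once you have confirmed a gain of 104 Da.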